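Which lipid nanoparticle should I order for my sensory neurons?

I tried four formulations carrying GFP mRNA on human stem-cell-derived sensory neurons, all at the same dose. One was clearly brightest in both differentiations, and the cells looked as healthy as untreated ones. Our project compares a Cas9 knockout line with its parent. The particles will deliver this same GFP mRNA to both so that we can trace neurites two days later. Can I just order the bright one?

Best answer: Yes, order it. Brightness becomes a doubtful guide when it stands in for a different cargo. In particular, a particle that delivers short GFP mRNA very well can trail a much dimmer one at editing, which needs long Cas9 mRNA and a small guide working in the same cell. That choice would call for an editing comparison. Your knockout line already exists, however, and your particles will carry the very transcript you tested. You measured the job you need done, so choose the brightest formulation that leaves the neurons healthy.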